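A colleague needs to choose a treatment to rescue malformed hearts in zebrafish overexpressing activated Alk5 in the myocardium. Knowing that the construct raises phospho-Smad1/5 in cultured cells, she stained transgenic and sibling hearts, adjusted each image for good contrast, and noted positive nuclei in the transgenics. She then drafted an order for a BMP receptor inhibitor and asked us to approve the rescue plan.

Staining in these hearts is whatever endogenous BMP signal remains plus whatever Alk5 contributes. Excess Alk5 could reduce the former by occupying a shared partner, so positive nuclei may conceal a net deficit that the inhibitor would worsen.

Before ordering, she should compare normally bright myocardium between genotypes at identical settings, checking staining in neighboring tissue. If transgenics are dimmer, she should identify partners both receptors use and supply each, with and without Alk5. Recovery would suggest sequestration, without proving it, and favor trying to restore BMP signaling.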